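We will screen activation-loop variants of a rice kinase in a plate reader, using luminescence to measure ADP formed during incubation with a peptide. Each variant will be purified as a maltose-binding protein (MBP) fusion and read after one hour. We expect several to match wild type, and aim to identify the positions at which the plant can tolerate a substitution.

Scoring each bright well as a dispensable residue could pass an impaired enzyme. Arabidopsis SnRK2.6 Y182F can be active in vitro with MBP yet nearly inactive with glutathione S-transferase (GST), while wild type tolerates both, and it fails to rescue null plants. Whether or not the tag causes that contrast, it justifies checking our rice variants.

We will therefore assay sequence-verified variants, wild type and kinase-dead controls under both tags, at equal molarity on the same plate. Short time courses will replace the one-hour reading and will be repeated with independent preparations. Because ADP does not reveal where phosphate went, a shared gel will resolve autophosphorylation from phosphorylation of a protein substrate.

For each tag and readout, the score will be (variant slope − kinase-dead slope) / (wild-type slope − kinase-dead slope), using linear portions only. Scores agreeing within preparation variation will be reported together, with tags named. Reproducibly discordant variants will be labelled construct-dependent and treated as impaired.

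We will classify a residue as dispensable only when its variant, expressed from the native promoter, rescues null rice beside a wild-type control at comparable protein levels.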